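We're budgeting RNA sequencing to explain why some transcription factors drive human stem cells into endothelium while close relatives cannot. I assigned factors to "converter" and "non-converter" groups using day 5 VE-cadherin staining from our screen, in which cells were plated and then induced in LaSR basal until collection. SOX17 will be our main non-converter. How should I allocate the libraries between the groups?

Verify the groups before allocating libraries, or you may spend them explaining failures caused by culture conditions. SOX17 can look inert in unpassaged wells yet turn nearly half the cells VE-cadherin-positive after sparse replating. Medium can also mislabel factors, as ETV2 performs far better in plain DMEM/F12 than in LaSR basal.

Repeat the staining in both media and mTeSR, each with and without a day 2 passage to about 18,000 cells/cm² under continued doxycycline. Reserve "non-converter" for expressed factors that stay low throughout, then sequence balanced groups under matched conditions.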